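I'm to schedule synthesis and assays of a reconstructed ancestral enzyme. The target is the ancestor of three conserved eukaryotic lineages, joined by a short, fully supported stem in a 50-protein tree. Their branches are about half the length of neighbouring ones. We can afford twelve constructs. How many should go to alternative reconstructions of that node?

The usual fear, that the members are long branches attracting each other, doesn't fit these short ones. Still, the node was chosen on a score, and its members stand out in another respect. Anything that independently lifts a score can counterfeit its meaning, as when people clinging to a formerly rewarded choice get scored as explorers.

Conservation can probably do that to support. With faster relatives drawn away, the least diverged proteins remain together through ancestral resemblance. All twelve constructs might represent a fictitious ancestor.

So allocation waits for a divergence ranking made independently of the tree. I'll count unique substitutions, place 100 random sequences singly by parsimony, discard groups that attract 5% or more, and go round about four times. If the clade cuts across the ranking and passes the ordinary checks, it gets the constructs. If my three are persistently slowest, I'll spread the twelve across rival topologies.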